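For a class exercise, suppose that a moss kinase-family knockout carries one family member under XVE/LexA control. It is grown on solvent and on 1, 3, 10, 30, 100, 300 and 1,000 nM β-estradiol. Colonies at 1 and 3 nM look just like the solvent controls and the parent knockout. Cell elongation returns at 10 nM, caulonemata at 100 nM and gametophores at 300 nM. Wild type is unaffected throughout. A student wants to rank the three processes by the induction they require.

**Question 1. When would a series starting at 1 nM be unsuitable for this purpose?**

It would fail in a line sensitive enough to complete most of its recovery by the first dose. That can happen with XVE in moss, where states may be separated by twofold changes below 1 nM. Several processes would then seem to return together, and one would need closely spaced plates from 0.02 to 1 nM to separate them.

**Question 2. Which observation shows whether that has happened here?**

The colonies still have the null phenotype at 1 and 3 nM. Recovery begins inside the tested range, and each process returns at its own dose. Extra plates below 1 nM would add nothing to the ranking.

**Question 3. How should the student analyse and report the data?**

She should read off the lowest effective dose for each process in the ordinary way. Elongation needs the least induction, with a threshold between 3 and 10 nM. Caulonemata follow, between 30 and 100 nM, and gametophores need the most, between 100 and 300 nM. These intervals apply to this line under these growth conditions.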